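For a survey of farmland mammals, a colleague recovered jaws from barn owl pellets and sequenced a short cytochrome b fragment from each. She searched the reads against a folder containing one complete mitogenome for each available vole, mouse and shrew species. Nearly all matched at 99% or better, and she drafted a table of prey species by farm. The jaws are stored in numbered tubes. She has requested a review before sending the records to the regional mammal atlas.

The table is not ready, because each name rests on a single unchecked record. If a mitogenome carries one vole's name but another's cytochrome b, jaws of the second vole will match it perfectly and be misnamed. If the second vole is missing from the folder, nothing will look ambiguous. Demanding higher identity would leave that error untouched. I recommend the following work, of which the first three steps matter most.

1. Draw up a list of prey the owls could catch locally, including older names, and note which lack references for each marker.
2. Obtain several sequences per species from independent sources, favouring specimens identified by their skulls and teeth. Sequence identified museum material where none exist.
3. Crop all records, including the mitogenomes, to the amplified fragment. Align them with the jaw sequences and estimate a maximum-likelihood tree with bootstrapping. Each reference should fall among independently identified members of its species.
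4. Hold back references that fall elsewhere until they can be verified. For verified records, divide differing sites by compared sites for each pair, and choose cutoffs between the distances within species and those between species.
5. Compare every jaw with all records sharing its best hit's name. Distrust a record that matches exactly when the others are remote.
6. Examine the teeth and sequence a second marker, such as COI, whose references have passed the same checks. When these contradict the hit, look into the record as well as contamination within the pellet.
7. Challenge the finished folder with known specimens that were not used to build it.

She should submit names where the evidence agrees and retain the other jaws under provisional names. I cannot say how many references will prove doubtful until she builds the tree. A divergent one may represent a real lineage, and species that share mitochondria can be separated genetically only with nuclear markers.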